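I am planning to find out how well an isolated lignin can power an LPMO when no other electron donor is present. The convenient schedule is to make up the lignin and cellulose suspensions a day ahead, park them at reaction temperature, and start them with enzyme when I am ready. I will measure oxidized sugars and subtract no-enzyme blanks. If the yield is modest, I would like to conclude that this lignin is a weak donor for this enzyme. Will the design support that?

As written, it won't. I would be measuring a mixture that had aged for a day and blaming the result on the lignin. With wheat-straw lignin, swollen cellulose and MtLPMO9, holding the two solids together for 24 hours at 50 °C before adding enzyme lowers the yield, with nothing taken out. Labs don't all agree on the effect, and for other materials or temperatures it is a risk I have to check myself.

My blanks won't reveal it. They tell me how much signal appears without enzyme, but say nothing about product the enzyme failed to make. More replicates of the same schedule won't help either, since they would all share the wait.

The change that matters most is the order of addition. My reference reaction needs unsoaked lignin and enzyme going into the cellulose together. I'll begin with lignin at 10 mg/mL, phosphoric acid swollen cellulose at 2% w/v and 25 mg of enzyme per gram of cellulose, shaken at 1100 rpm and 50 °C for 24 hours.

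To see whether I can keep my convenient schedule, I'll start three held tubes a day early, then assemble three reference tubes when I add enzyme to the held ones. Each set gets its own blanks, and every tube gets the same time with enzyme. After subtracting background, I'll compare the means. If the held set is lower by more than the replicates scatter, the wait is costing me product.

I also need a fair meaning for "weak". On this cellulose I expect isolated lignin to give less than 1 mM ascorbate does, so falling short of ascorbate wouldn't single mine out. To rank it, I should compare it with other lignins handled identically.

I'll base my conclusion on simultaneous addition, and prepare suspensions ahead only if my held tubes match or exceed the reference.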